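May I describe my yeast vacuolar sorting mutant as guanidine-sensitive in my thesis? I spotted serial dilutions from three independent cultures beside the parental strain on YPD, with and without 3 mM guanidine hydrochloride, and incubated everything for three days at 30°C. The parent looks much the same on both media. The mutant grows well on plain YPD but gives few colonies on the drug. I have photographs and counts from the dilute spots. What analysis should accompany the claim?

Dismissing these plates as general guanidine toxicity would throw away a real mutant phenotype. That concern arises in cool incubations, around 22°C, where 3 mM can keep even diluted wild-type cells from forming colonies. You incubated at 30°C, where this dose is well tolerated, and your parent behaves accordingly. The ordinary reading stands, with no need to search for a lower dose.

For each culture, correct the counts for dilution and divide the value on guanidine by the value on plain YPD. Divide the mutant's ratio by the ratio for the parent on the same plates. Plot all three replicate values beside a representative photograph. Values consistently well below one support your description. If a spot has no colonies, report a detection limit.

You can then write that the mutant is more sensitive than its parent to 3 mM guanidine hydrochloride after three days at 30°C. Should you later want to name Hsp104 as the cause, test whether deleting HSP104 in the mutant produces the defect without drug. Your present claim does not require that.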